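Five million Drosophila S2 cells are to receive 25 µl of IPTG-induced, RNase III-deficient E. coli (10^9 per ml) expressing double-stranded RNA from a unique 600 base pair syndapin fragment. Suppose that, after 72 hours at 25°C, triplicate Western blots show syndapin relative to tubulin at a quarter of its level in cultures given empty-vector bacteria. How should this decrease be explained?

The dose amounts to 2.5 × 10^7 bacteria, or about five per S2 cell. These cells readily engulf E. coli, and the RNase III deficiency allows the bacteria to accumulate long double-stranded RNA. Any that reaches the cytoplasm can be cut by Dicer-2 into small interfering RNAs, which guide Argonaute-2 to matching messages. Seventy-two hours is a reasonable interval for existing protein to be degraded or diluted by division.

One concern is that double-stranded RNA might lower protein levels regardless of sequence, which empty-vector bacteria would not fully control for. Drosophila cells, however, lack the interferon and PKR responses that cause such shutdown in mammalian cells. A general fall in synthesis would also affect tubulin, so the effect would have to depress syndapin fourfold more than the reference. That is unlikely. Responses to the bacteria themselves, including immune activation and nutrient use, are shared with the control.

Another possibility is silencing of related proteins, with syndapin falling indirectly. RNA interference recognises nucleotide sequence, so a shared protein fold is insufficient. Substantial cross-silencing generally needs close matches of roughly 19 or more nucleotides, which a unique fragment makes unlikely. An indirect explanation would also require that unintended target to control syndapin abundance, while the many perfectly matched small RNAs against syndapin did little.

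The decrease is best explained by sequence-specific RNA interference triggered by the bacterially produced double-stranded RNA, which degrades syndapin mRNA and lowers the protein by about 75%. Uptake probably occurs through phagocytosis of the bacteria, although the blots alone do not establish the route.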